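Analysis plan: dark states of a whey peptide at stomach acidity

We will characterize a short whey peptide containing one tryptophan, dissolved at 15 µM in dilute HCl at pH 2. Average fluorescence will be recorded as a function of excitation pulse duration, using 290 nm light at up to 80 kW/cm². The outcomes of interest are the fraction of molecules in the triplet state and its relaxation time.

Curve shape will be checked before any triplet fit. Under these conditions, unbuffered free tryptophan brightens across pulse durations of 0.5–10 µs, most likely through light-driven proton transfer. A model allowing only falling fluorescence cannot follow this, and triplet relaxation could be obscured. In the free amino acid, 40 mM HEPES makes the brightening negligible. Whether peptides brighten at all is an open question.

We will therefore measure the peptide at pH 2 and 80 kW/cm² in three media: no buffer, 40 mM HEPES, and NaCl at the ionic strength of the HEPES solution. The medium for the main measurements will be chosen as follows.

- If a rise survives both additives, we will withhold triplet estimates until it is accounted for.
- If the curves coincide and none rises, we will omit buffer unless pH control requires it.
- If both additives remove a rise, we will question proton exchange as its cause and use whichever the peptide tolerates better.
- If HEPES alone removes it, we will collect and fit all data in 40 mM HEPES.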